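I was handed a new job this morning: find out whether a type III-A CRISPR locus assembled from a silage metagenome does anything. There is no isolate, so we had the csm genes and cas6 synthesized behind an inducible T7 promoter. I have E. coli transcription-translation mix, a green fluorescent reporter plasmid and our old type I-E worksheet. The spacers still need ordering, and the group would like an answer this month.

The decision that matters most is when the reporter goes in. Our worksheet gives the effector a few hours to assemble first, which deepens repression by Cascade. With Csm, that same wait can wipe out repression, and I could end up discarding a functional locus. So all my plasmids go in together. Perhaps Csm struggles to keep up with new transcripts as the extract ages, but that idea is untested.

First, I'll order several spacers complementary to the early part of the reporter mRNA, since a late site might show nothing even if the complex works. I'll reject sites with anti-tags, the flanks that pair with the crRNA's repeat-derived tag and keep Cas10 off. These preferences are provisional, which is another reason to have several guides.

Second, I need a nontargeting spacer as my reference and a template-strand spacer to check RNA specificity. Mix alone will be my blank.

Third, each 12 µL reaction gets 1 nM Csm-Cas6-array plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG at the outset. I'll transfer 5 µL to each of two wells and read straight away, for 16 hours at 29°C.

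Fourth, I'll convert endpoints to (targeting − blank)/(nontargeting − blank) and apply Welch's t-test across three independent experiments. The template-strand ratio ought to sit near one.

If nothing drops, the question stays open. I'll try more early sites, then possibly a mature crRNA to bypass Cas6, though its benefit is unproven. The timing advice has a narrow basis, and my locus could differ. Once a guide works, I can check both schedules, each with its own nontargeting reference.

If fluorescence does drop, I'll report repression in extract. That won't tell me whether RNA cleavage or Cas10 DNA cleavage is responsible, or whether the system works in its original host.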